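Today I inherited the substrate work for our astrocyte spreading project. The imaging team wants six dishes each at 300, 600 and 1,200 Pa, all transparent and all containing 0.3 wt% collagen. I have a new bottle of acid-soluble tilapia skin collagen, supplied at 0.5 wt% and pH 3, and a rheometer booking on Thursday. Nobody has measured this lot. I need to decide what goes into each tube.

With collagen fixed, I will tune stiffness through EDC/NHS crosslinking. My reflex is one NHS per two EDC, but that ratio loses the regular response I need for hitting three targets. I will use one per ten everywhere.

The usable EDC span is about 22–100 mM, or roughly 150–1,500 Pa. At 10 mM I would get an unstable film, and higher doses than 100 mM just approach a plateau. My provisional EDC/NHS pairs are therefore 29/2.9, 42/4.2 and 80/8 mM.

Each 35 mm dish takes 1.2 mL of collagen and 0.8 mL of reagents at 2.5 times final strength, with matching NaCl. I will leave out neutralizing buffer, since fibrils would cloud the images. I will mix ice-cold, spin briefly, pour, leave overnight at 25 °C, and wash six times for 40 minutes in PBS.

Those doses are only estimates for this lot. On Wednesday I will cast 22, 50 and 100 mM standards, then read them Thursday at 37 °C and correct each dose from its two nearest standards.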